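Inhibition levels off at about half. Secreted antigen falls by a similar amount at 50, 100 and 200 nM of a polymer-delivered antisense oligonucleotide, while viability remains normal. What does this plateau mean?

Most likely, delivery is limiting, with only about half the cells receiving active oligo. I'd check these in order:

1. Delivery is uneven or endosomal escape is poor. Look for nuclear accumulation of labeled oligo and compare with lipid transfection. If lipid does better, optimize polymer ratio and cell density.
2. Antigen made before knockdown sets a floor. Wash at 24 to 48 hours and collect over the following day.
3. The effect is nonspecific. If the antigen is HBsAg, branched PEI complexed with unmodified 30- to 40-base DNA can roughly halve it across doses, regardless of sequence. If a length- and chemistry-matched scrambled oligo in your polymer inhibits too, change carrier or chemistry, since reducing the dose may not help.
4. Some transcripts lack or hide the target site. Try a second oligo elsewhere.

RT-qPCR is the quickest first check, since strong RNA knockdown points to leftover antigen. Also titrate down to about 3 nM, because your doses all sit on the plateau.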